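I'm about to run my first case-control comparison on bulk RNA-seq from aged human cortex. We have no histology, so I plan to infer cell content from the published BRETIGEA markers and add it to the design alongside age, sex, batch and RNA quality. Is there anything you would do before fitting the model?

Screen the cell types first, because the package scores even uninformative lists. Measure median gene-to-gene correlation among each type's best 100 markers. Then see whether estimates agree over 100 random selections of 50 from the best 500, using 25 from 250 for oligodendrocyte progenitors.

Expect the progenitors to fail, with correlations of about 0.1 and scores that vary between selections. Neurons, astrocytes, microglia, oligodendrocytes and endothelial cells usually reach 0.4–0.8, so adjust for those five unless your screen says otherwise. No firm threshold exists, so judge both checks together.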